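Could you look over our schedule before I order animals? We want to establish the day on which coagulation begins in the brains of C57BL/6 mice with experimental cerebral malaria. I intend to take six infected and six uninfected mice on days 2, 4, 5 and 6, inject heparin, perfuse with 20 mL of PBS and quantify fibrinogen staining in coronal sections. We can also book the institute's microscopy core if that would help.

Book the core's two-photon microscope, because your onset date must come from brains that have not been flushed. The earliest coagula in this model are mobile and transient. Heparin and PBS would probably clear them, putting your date perhaps days late, and perfused controls would give no warning.

1. Drop the heparin pretreatment and image both groups alive, starting on day 2.
2. Inject green fluorescent fibrinogen intravenously (100 µL, 1.5 mg/mL) 48 and 24 hours ahead. Use intraperitoneal 2% Evans blue (4 mL/kg) to show plasma.
3. Thin the skull under anaesthesia, keeping it cool. Take stacks at four to six sites and film for 15–45 minutes.
4. For each mouse, count bright moving coagula separately from fixed occlusions, and log dark vessels without flow.
5. Finish with perfusion and staining. Washout is likely but unproven, and this checks whether sections miss what you filmed.

Report one date for first coagula and another for deposits that withstand perfusion. If day 2 is positive, go earlier. Keep sections for deep regions, since imaging reaches only superficial cortex.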